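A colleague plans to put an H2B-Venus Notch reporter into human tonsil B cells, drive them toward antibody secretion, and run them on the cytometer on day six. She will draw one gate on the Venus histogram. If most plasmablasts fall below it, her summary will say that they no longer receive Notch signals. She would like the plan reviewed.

Compare Venus at matched division number and differentiation stage, and measure an endogenous Notch target before calling anything unsignaled. In mouse B cells with this kind of reporter, cells nearer the plasma cell state in LPS culture are more often dim after equal divisions, and about half of marginal zone B cells are dim despite high Hes1. Human cells are untested, so she should assume neither that the reporter holds nor that it fails. She should add a division dye, CD27 and CD38, and report HES1 in bright and dim cells within each matched group.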